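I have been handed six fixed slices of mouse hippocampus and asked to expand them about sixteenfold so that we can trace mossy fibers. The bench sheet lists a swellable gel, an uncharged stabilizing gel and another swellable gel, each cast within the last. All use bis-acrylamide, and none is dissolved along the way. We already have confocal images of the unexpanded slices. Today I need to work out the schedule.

A rushed preparation could give me unevenly stretched axons that I would mistake for anatomy. Set bis gels still carry unreacted vinyl groups, through which each new network can fasten itself to the old. I will use those groups up before both recastings, with 0.2% ammonium persulfate and 0.2% TEMED in water, without monomer, rocking for 2.5 hours at 37 °C. Half an hour in 37 °C water and another at room temperature will clear the initiator. Since the benefit is poorly quantified, I will leave one neighboring slice untreated and register both to their original images.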